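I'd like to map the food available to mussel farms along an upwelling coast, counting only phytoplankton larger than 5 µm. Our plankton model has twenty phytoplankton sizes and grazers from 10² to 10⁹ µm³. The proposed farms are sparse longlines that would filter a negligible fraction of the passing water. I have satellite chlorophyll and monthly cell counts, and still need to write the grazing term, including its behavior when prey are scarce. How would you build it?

Depletion by the mussels themselves is the usual concern, but at your stocking density you can leave it out.

What matters more is that you want one portion of a total, and are about to choose a rule that influences how the total is divided. When all competitors escape their enemies at the same abundance, those best at acquiring resources probably get more protection than they need. The sum can stay sensible while the portions go badly wrong.

If you gave every grazer one cutoff, the beneficiaries would be cyanobacteria, which fall below your 5 µm limit. You could underestimate mussel food and reject good sites, with no warning from the satellite.

A shared low-prey refuge can put tiny cells on top and diatoms at the bottom even in upwelled water. Of the forms examined so far, in just one regional model, only a threshold increasing with grazer volume gives a diatom-dominated coast.

So use T = 0.012·V^0.27, which runs from about 0.04 to 3 mmol C/m³ across your grazers. Sum each grazer's prey, weighted by preference, as F, and take X = max(F − T, 0). Specific ingestion is gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation k and Λ = 1 m³/mmol C. Try 0.025 as the coefficient too, and choose using group biomass estimated from your cell counts.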